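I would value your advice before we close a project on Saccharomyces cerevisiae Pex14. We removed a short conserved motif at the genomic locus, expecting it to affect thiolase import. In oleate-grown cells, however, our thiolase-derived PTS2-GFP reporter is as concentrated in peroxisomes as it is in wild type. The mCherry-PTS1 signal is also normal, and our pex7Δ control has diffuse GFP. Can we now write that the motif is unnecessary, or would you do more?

Normal cargo images can come from cells with a real transport defect, because yeast can make far more Pex7 than import requires. Your knockout cannot reveal that reserve. The decisive experiment is to compare mutant and wild type when Pex7 is scarce.

1. Prepare both genotypes with native and reduced Pex7 expression, using a tetracycline-responsive riboswitch directly ahead of the start codon for the latter. Keep the knockout, and put both reporters in every strain.
2. Induce for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline. Give the controls identical treatment.
3. Immunoblot Pex7 through a single C-terminal epitope, after confirming that the tagged protein works. Seek a roughly tenfold decrease, with similar amounts in mutant and wild type. Wild type must still import, so use less tetracycline if it fails. These settings rest on mostly qualitative evidence for one motif, which makes your own calibration essential.
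4. Determine peroxisome-to-cytosol ratios for both colours at each level. Look for mutant GFP falling behind wild type only after depletion, while mCherry holds steady. Loss of both would point to a general defect.
5. Find out where Pex7 sits at native expression, since it may be trapped even now. Clear lysates at 2,000g, collect organelles at 20,000g, and compare pelleted with total Pex7. Immunoprecipitate first if bands are faint. Enrichment in the mutant suggests failed return to the cytosol. It should vanish when PEX18 and PEX21 are deleted and mostly remain without the PTS1 receptors.

If a gap opens, write that the motif is required when Pex7 is limiting. Depletion alone will not distinguish weak entry from faulty recycling, and placing Pex7 inside the organelle takes protease protection. Your present data show no detectable defect at native Pex7 and leave a role open.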